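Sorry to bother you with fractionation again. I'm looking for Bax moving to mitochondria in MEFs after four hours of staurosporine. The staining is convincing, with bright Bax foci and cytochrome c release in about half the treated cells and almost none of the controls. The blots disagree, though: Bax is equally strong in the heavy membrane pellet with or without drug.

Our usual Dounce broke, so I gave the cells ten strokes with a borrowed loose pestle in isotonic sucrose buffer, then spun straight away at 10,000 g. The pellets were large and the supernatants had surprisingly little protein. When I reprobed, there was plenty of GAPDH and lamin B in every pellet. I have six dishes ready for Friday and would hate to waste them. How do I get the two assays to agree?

Your cells most likely never broke. GAPDH in the pellet and little soluble protein point to intact cells, whose cytosolic Bax masks any translocation.

On Friday, use one dish to optimize lysis with a tight pestle or 15 to 25 passes through a 27-gauge needle on ice, aiming for about 80% trypan-positive cells. Collect floating cells too, since many are apoptotic. Clear nuclei and intact cells twice at 800 g for five minutes, then spin the supernatant at 10,000 g for 15 minutes and wash that pellet.

It should contain TOM20 with little GAPDH or lamin B. Cytochrome c in untreated cytosol means you overdid the lysis. If breakage stays poor, use about 0.025% digitonin for five minutes on ice and compare supernatant with pellet.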